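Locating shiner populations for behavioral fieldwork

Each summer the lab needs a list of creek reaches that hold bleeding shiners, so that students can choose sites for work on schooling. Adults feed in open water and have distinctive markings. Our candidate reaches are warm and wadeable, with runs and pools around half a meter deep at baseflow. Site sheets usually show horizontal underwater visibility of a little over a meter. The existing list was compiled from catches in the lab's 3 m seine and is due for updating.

1. **Measure horizontal visibility underwater on arrival, and snorkel if it exceeds 1 m.** This decision matters most. Open-water minnows are often detected two to three times as frequently by snorkeling as with a seine like ours, so the old list may omit good sites.

2. **Keep to that choice when the water looks marginal.** Reduced clarity costs the seine detections too, and snorkeling can still lead at about 1 m. Depth also improves snorkel detection until around 0.4 m without benefiting the net. Swift current hampers both.

3. **Search 100 to 200 m in good daylight, heading upstream at about 2 m per minute.** Stirred sediment then drifts behind you. Use one observer in narrow channels and two in separate lanes in wider ones.

4. **Cover every wadeable habitat.** Where your mask will not submerge, walk slowly and scan the bed, so that the shallows are still searched.

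5. **Return at least once that season, logging clarity, depth, velocity and temperature every time.** Repeat visits let us distinguish overlooked fish from absent ones.

6. **At several reaches, seine after snorkeling.** Evidence for the advantage covers only a few species, so it needs checking for this shiner. The net goes second because it disturbs the habitat.

7. **Fit an occupancy model.** Make logit detection depend on method, the four measurements and depth squared, plus species if you scored several. Allow species, clarity and depth effects to differ by method, since the methods need not respond alike.

8. **Calculate (1 − p)^k before dropping a site.** This is the chance of missing resident fish in k independent visits with detection p. Consult its uncertainty interval, and add visits or another method if it is high.

9. **Use capture gear when visibility is under 1 m, the reach is too shallow, or specimens are needed for identification.** Observation cannot do those jobs. Do not assume this protocol suits darters or fish that stay under cover.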